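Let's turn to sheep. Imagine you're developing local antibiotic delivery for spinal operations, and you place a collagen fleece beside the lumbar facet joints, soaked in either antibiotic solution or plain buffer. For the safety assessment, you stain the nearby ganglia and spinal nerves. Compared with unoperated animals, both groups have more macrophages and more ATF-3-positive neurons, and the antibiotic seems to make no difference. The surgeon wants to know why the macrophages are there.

Get a group with the same operation and no fleece before you answer. Why? Because the body uses macrophages to remove collagen, and a piece soaked in nothing but buffer can bring them into neighboring nerves and ganglia, probably without touching either. Both your groups got that material.

You'll be tempted to point at ATF-3 and say that the neurons were injured, so surgery did it. But an operation alone can switch on ATF-3 every bit as strongly and still leave fewer macrophages. Each marker needs its own explanation.

So measure ATF-3 early, count macrophages per area in ganglion and nerve at about a week, and do three subtractions. Operation alone minus unoperated gives you surgery. Buffer fleece minus operation alone gives you the implant, buffer included. Antibiotic fleece minus buffer fleece gives you the added drug effect. Watch that middle subtraction. If it's near zero for ATF-3 and positive for macrophages, the surgeon's handling isn't the full story.

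Our knowledge here is thin and comes from rats, so you'll have to check the size and timing in sheep yourselves.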